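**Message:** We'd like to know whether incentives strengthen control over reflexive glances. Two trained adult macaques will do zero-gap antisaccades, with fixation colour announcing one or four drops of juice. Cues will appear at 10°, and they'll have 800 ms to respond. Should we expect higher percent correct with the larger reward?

**Reply:** Your manipulation can change when the subject acts and how carefully, besides how well it resists. Any score sensitive to all of these can move while the ability of interest stays put.

Four drops might reduce lapses or encourage waiting, raising accuracy with no change in resistance. They might instead hurry the monkeys and lower it. Either way, you could wrongly attribute the shift to reflex control.

Average accuracy lumps these effects together, and zero-gap trials seldom sample the capture peak, which macaque gap tasks place around 100 ms after the cue. Let the animals move at fixation offset, and add unpredictable gaps of 100 ms, sometimes 200 ms. Keep their early guesses, collect several thousand trials per reward size, and plot each monkey's accuracy against cue-to-saccade time. Other labs' experience is mixed, so first see whether a dip appears. Then compare its size and the recovery to 75%, measuring lapses only on each reward condition's plateau.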